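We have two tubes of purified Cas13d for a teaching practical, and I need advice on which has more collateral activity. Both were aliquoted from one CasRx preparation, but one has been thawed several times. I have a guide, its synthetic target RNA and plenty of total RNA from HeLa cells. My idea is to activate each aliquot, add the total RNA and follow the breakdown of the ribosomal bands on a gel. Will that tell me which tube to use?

Yes, the gel will answer this. Ribosomal bands are a poor guide when you are asking which of several orthologs does less damage in cells. An enzyme that spares rRNA can still disrupt many messages, so that choice is made by guide-dependent loss of a bystander reporter. Your tubes hold the same protein from the same preparation, so there is no difference in substrate preference to reverse the order.

Prepare one master mix containing reaction buffer with magnesium, guide and total RNA. Add equal amounts of protein from each tube, and start triplicate reactions with the target. Include a reaction without target for each tube, and one without enzyme. Incubate at 37 °C, stop portions with EDTA at several times, and load equal volumes on a denaturing gel.

Plot intact 28S as a fraction of its starting intensity, and compare the tubes before the band is exhausted. Use the tube that gives faster target-dependent loss. If a tube degrades RNA without target, suspect contaminating RNase and set it aside.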